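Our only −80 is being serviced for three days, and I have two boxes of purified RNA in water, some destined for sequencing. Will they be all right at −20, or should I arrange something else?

Yes, clean RNA in water will be fine at −20 for three days, including for sequencing. The main risks are RNase contamination and repeated thawing, so aim to keep it frozen throughout.

Use a manual defrost freezer, because frost-free models warm up periodically. Move the boxes on dry ice, seal them in bags, and put them at the back, away from the door. Return them only once the −80 has held its temperature for several hours, ideally overnight. A few days' overrun on the service won't matter.

If your only −20 is frost-free, or some samples are irreplaceable and already marginal in quality, borrow space in a neighbour's −80. An insulated box of dry ice also works, topped up daily and kept unsealed in a ventilated room.

There's no need to precipitate or aliquot anything now, and your usual integrity check before library preparation is enough.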